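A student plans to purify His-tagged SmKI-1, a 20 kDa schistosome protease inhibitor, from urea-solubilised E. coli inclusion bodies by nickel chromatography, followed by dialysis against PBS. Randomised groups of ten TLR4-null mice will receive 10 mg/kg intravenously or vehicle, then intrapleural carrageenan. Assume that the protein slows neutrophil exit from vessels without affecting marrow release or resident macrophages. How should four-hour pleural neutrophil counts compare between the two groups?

I'll follow the protein first. It leaves the nickel column unfolded, and during dialysis some may precipitate or form incorrect disulfides, so the roughly 0.2 mg per mouse should be measured as soluble, active material. Kidney filtration will then remove some, but the assumed activity means that enough reaches its target. Co-purified endotoxin has little effect without TLR4.

Could toxicity mimic inhibition? It would have to kill a substantial share of neutrophils, or sicken the mice, within four hours. Dialysis removes urea and imidazole, and nothing about this inhibitor suggests cell lysis, so I think that unlikely.

The neutrophils leave the marrow normally, circulate, and cross into the pleural space in response to local signals. TLR4 loss may weaken carrageenan's stimulus, but it does so in both groups, and complement and other mediators should still drive recruitment. Delayed cells stay in the blood or on vessel walls, beyond the reach of lavage. Few neutrophils are present at baseline and little clearance occurs this early, so the count mainly reflects entry.

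I expect fewer pleural neutrophils in treated mice than in vehicle controls at four hours, with normal or somewhat raised blood counts. The size of the reduction cannot be predicted from these facts.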